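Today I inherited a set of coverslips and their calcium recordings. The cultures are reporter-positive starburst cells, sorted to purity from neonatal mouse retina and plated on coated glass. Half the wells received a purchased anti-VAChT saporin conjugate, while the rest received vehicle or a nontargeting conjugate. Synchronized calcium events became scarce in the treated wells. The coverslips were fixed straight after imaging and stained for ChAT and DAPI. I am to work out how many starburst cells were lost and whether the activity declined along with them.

My first question is what else this reagent could have killed. In an injected eye, that would be a serious worry. A conjugate can destroy horizontal cells about as efficiently as starbursts even when its antibody stains only the latter, because binding in fixed tissue does not predict uptake in life. There I would want every layer examined with a marker such as calbindin.

These wells, however, were seeded with purified starburst cells. They contain no outer retina and no horizontal cell population whose loss could alter the recordings. An ordinary target count answers the question, so I will use the existing stains.

I will start by coding the coverslips so that I cannot tell the treatments apart. On each one, I will image the same predetermined grid with identical settings, which keeps me from favoring crowded fields.

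Next I will count ChAT-positive cells with intact nuclei and divide by the sampled area. I will also record the total number of intact DAPI nuclei. The two counts should fall together if cells have died, whereas fading ChAT with unchanged nuclei would suggest reduced expression.

After decoding, I will average fields within wells and wells within each independent culture preparation. For each preparation, the fraction lost is 1 − (treated density / vehicle density). The same calculation for the nontargeting conjugate tells me how much killing occurs without the VAChT antibody. Preparations are my replicates, and I will show them individually with a mean and confidence interval.

Last, I will plot the rate of synchronized events against surviving cell density, applying one event definition throughout. If both drop, I will report that the conjugate depleted the cultured starburst cells and that network activity declined with them. That statement concerns these cultures, and it needs no additional cell-class markers.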